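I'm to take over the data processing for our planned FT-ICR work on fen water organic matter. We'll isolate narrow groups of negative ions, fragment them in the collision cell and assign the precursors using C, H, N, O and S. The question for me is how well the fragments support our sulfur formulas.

Counting only losses that fit would be circular. In Orbitrap spectra of similar material, some precursors, especially CHOS assignments, match P, Cl or F losses. Evidence is scant, and unresolved neighbours, misassignment or coincidence might explain it. It isn't established at FT-ICR resolution, so I need to look for myself. Before filtering, I'll search every precursor-product difference against reference losses that include those elements, reading strong, well-fragmented ions first. Any formula contradicted repeatedly goes down as uncertain, and reporting a new element waits for independent confirmation.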